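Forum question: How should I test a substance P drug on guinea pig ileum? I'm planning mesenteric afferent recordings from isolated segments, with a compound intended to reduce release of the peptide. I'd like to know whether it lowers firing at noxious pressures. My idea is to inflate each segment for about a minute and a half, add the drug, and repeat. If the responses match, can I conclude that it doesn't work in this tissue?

Best answer: The usual approach is to repeat a quick, strong distension and look for a drop, but that assumes substance P contributes to the firing, and it may not. In healthy mouse colon, blocking NK1 receptors with aprepitant doesn't detectably change the response to a 100-second ramp to 80 mmHg. Neither does the release inhibitor cromolyn. Yet both take roughly a third off the response to a slow ramp to 120 mmHg.

Whether this carries over to guinea pig ileum isn't established, so start by comparing aprepitant with vehicle on two protocols: your quick inflation and a slow, high-pressure one. Here is the mouse colon procedure to work from:

1. Bathe the tissue in 10 µM atropine plus 10 µM nifedipine so that it stops contracting.
2. With the outlet closed, infuse at 1 mL/h for two reference ramps, each from 0 to 40 mmHg.
3. Start 10 µM aprepitant or vehicle, in different segments, and leave it on during testing.
4. Infuse at 1 mL/h for one ramp from 0 to 120 mmHg. In mouse colon this lasts about 6-10 minutes. Time yours, since a larger segment takes longer to fill.
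5. Remove baseline activity, express firing as a percentage of the second reference peak, and compare areas under the pressure-response curves.

Make your version both slow and high. Too little time for peptide release is the probable reason that quick ramps fail in colon, but pressure could be responsible instead.

Then let aprepitant guide you. If it works on your quick inflation, that protocol does pick up NK1-dependent firing. If it works on neither, matching responses with your compound would be weak evidence against it. If it works only on the slow ramp, your quick inflation is missing the pathway, and you should run your compound on the slow ramp with its own vehicle and aprepitant groups.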